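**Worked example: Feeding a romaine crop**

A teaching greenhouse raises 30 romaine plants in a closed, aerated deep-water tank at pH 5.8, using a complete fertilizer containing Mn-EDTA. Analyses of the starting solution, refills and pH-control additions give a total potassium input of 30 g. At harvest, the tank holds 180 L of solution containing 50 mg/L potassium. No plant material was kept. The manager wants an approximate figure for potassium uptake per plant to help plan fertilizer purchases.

For most nutrients in a closed tank, the amount leaving solution matches the amount entering the crop to within about 10%. Manganese is an exception. From none to over half of its depletion may be missing from the plants, even when it is chelated at pH 5.8, and the roots cannot be presumed to contain the balance. Its uptake must come from tissue dry mass and measured concentration, with depletion alone providing only a ceiling.

Here the nutrient of interest is potassium, which remains soluble under these conditions. The Mn-EDTA in the fertilizer has no bearing on its budget, so ordinary subtraction is appropriate.

1. Find the potassium remaining: 180 L × 50 mg/L = 9,000 mg, or 9 g.
2. Subtract it from the measured input: 30 g − 9 g = 21 g.
3. Divide by the number of plants: 21 g / 30 = 0.70 g.

The manager can plan on about 0.7 g of potassium per plant for similar crops. An estimate for this purpose requires no tissue analysis.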